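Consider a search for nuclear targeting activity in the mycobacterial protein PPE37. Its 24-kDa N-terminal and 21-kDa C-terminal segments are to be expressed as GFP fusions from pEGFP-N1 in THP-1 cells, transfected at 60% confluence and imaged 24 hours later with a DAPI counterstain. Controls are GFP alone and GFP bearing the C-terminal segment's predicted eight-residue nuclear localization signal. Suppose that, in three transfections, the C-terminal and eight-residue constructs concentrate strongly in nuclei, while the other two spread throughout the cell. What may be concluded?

I picture each fusion coming off a ribosome in the cytoplasm, folding, and meeting nuclear pores repeatedly over the hours before imaging. GFP alone, at about 27 kDa, slips through in both directions and evens out. The segment fusions, at roughly 48 and 51 kDa, diffuse through more slowly, but they have had hours, so finding the N-terminal one throughout the cell is unsurprising. To become strongly concentrated in the nucleus, a molecule must be carried in or held there.

Could the tag be responsible, given that it is as large as the segments? It would have to create nuclear accumulation, yet GFP alone does not accumulate, and neither does the similarly sized N-terminal fusion. An accidental signal at the junction is also unlikely, because the eight-residue peptide gives the same result in a different context. GFP could conceivably mask a signal in the N-terminal segment, which makes that negative less firm, but it does not explain the positives.

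I also wonder whether a basic sequence might drift in and stick to nucleic acids instead of riding on importins. A steady-state image cannot fully separate those routes. However, a predicted localization signal that concentrates GFP by itself is most simply read as a working import signal, and either route would put the targeting activity in the same segment.

I would conclude that the C-terminal segment of PPE37 has nuclear targeting activity in THP-1 cells, and that its eight-residue motif is sufficient to direct GFP to the nucleus and very probably accounts for that activity. The N-terminal segment shows none in this assay. Mutating the motif within the C-terminal fusion would establish whether it is also necessary. Since these molecules were made in the host cytoplasm, whether native PPE37 leaves the bacterium and reaches the nucleus during infection remains a separate question.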